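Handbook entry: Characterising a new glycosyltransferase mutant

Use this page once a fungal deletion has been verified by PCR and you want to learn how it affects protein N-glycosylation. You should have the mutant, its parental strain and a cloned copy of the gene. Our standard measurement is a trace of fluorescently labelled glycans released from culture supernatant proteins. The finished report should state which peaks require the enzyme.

A glycan profile records only what the fungus made under the conditions in which it grew. Wild-type *Aspergillus fumigatus* resembles its och1 mutant in minimal medium, although the two differ in Sabouraud broth.

1. Culture every strain in minimal and Sabouraud media side by side, because choosing solely for low background can remove the phenotype. Pilot additional media for other genes or species, where Sabouraud may not work.
2. Include a complement driven by a constitutive promoter such as *gpdA*. It reveals what the enzyme can do when expressed.
3. Prepare one batch per medium and process an uninoculated portion. This identifies glycans that came with the broth.
4. Analyse total secreted protein against Man5GlcNAc2 to Man9GlcNAc2 standards, and read far beyond the last, since extended glycans fall there.
5. Report peaks found in the parent, missing from mutant and blank, and rescued by complementation. Confirm their identity by mass spectrometry and mannosidase digestion, because position alone is insufficient.
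6. Try other media if only the complement has extra peaks, since the native gene is probably uninduced. If every strain matches, investigate expression and redundancy before declaring no role.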